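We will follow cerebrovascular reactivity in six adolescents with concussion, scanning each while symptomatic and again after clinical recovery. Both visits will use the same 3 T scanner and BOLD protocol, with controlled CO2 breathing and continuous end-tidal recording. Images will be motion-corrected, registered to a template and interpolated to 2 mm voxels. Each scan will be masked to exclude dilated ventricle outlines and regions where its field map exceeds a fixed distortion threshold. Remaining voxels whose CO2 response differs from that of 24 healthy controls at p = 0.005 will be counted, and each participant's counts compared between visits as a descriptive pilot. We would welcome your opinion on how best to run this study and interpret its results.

BOLD reactivity mapping divides the signal change by the measured CO2 change, and an abnormal voxel count then depends on both that response and the volume tested. Roughly 150,000 voxels at p = 0.005 would give about 750 by chance, with wide scatter because neighbouring interpolated voxels are correlated.

Masking each scan separately means the tested volume can differ between visits. However, ventricles and air-tissue boundaries change little in the same person, so on one scanner the masks should differ mainly at their margins, probably by a few percent. That is unlikely to explain a large change in count, and counting within each participant's shared mask removes it easily.

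The design suits a descriptive pilot. Keep the CO2 stimulus, head positioning and time of day consistent, and process controls identically. Report all six pairs, separating increased from decreased responses, alongside motion and resting CO2. Leave-one-out counts from the controls will show the healthy range. Large, consistent falls would suggest that reactivity normalises with recovery, while small or mixed changes would be inconclusive.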